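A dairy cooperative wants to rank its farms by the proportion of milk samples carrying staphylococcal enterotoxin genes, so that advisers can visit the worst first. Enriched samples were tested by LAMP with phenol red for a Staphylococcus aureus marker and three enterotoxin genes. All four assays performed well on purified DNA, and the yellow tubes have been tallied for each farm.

The ranking depends on whether unchanged tubes are truly negative. In milk extracts, one primer set may amplify without releasing enough acid to turn the dye, making farms with that gene look cleaner. Performance on purified DNA cannot exclude this.

Before ranking, spike target-free milk with replicate tenfold dilutions for each target, then enrich and extract normally. Compare colour, a gel of those reactions, and qPCR. A ladder without yellow shows readout failure. Wherever colour needs a larger inoculum, retest that gene's negatives in marker-positive samples by qPCR, and rank on the confirmed counts.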